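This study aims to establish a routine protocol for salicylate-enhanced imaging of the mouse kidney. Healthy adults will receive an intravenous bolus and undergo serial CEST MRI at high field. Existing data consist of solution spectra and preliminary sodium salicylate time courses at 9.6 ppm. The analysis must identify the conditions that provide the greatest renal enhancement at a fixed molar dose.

The primary comparison will be sodium salicylate against freshly dissolved aspirin DL-lysine, each given as 100 µL at 300 mM once tolerability is confirmed. Solution spectra will not determine eligibility, because they omit metabolism and distribution. Aspirin is initially silent, but it becomes salicylate within minutes in vivo and may yield about three times as much renal contrast. That expectation is weakly supported, so the ratio will be estimated directly.

Following B0 mapping and baseline imaging, offsets of ±9.6 ppm will alternate for 60–70 minutes (6 µT for 3 seconds, repetition time 10 seconds). Enhancement will be defined as 1 − Mz(+9.6 ppm)/M0 minus its preinjection mean, where Mz and M0 are the saturated and unsaturated signals. A moving average, initially 20 images wide, will be fixed from pilot curves.

The primary endpoint will be kidney enhancement at 30–40 minutes, when both agents should peak. Rate of rise will be secondary, and muscle will serve as a negative control. Mechanistic conclusions will require T1 correction and lysine-only animals.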